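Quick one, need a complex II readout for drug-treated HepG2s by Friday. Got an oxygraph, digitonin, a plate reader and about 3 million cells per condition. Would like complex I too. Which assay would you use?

I'd use the oxygraph with digitonin-permeabilized cells, which gives you both complexes in one run of about 45 minutes. Assuming 2 mL chambers, use 1 to 1.5 million freshly harvested cells per run, so you get duplicates.

Work at 37 °C in MiR05 or a similar respiration medium, waiting for a plateau at each step:

1. Add the cells and record routine respiration.
2. Add 5 mM pyruvate, 2 mM malate and 10 mM glutamate, then digitonin at roughly 10 µg per million cells.
3. Add 2.5 mM ADP for complex I-linked respiration.
4. Add 10 µM cytochrome c. A rise above about 15% suggests outer membrane damage from digitonin, handling or the drug.
5. Add 10 mM succinate for the combined rate.
6. Titrate FCCP in 0.5 µM steps to the maximum, so ATP synthesis isn't limiting.
7. Add 0.5 µM rotenone for complex II-linked respiration.
8. Add 2.5 µM antimycin A and subtract the residual rate from everything.

Titrate digitonin first on spare untreated cells with rotenone, succinate and ADP present, and take the lowest dose giving maximal respiration. Run vehicle and treated cells side by side if you have two chambers, normalize to cell count, and aim for three independent cultures. Wash thoroughly with ethanol between runs, because leftover rotenone looks like a complex I defect. If the drug might inhibit reversibly, include it in the chamber, since harvesting can wash it out.

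These rates also depend on substrate transport and complexes III and IV. If both fall, or you need to show an effect on complex II itself, use the plate reader to follow malonate-sensitive, succinate-driven DCPIP reduction at 600 nm in freeze-thawed cells, with decylubiquinone as the acceptor. That is also the better choice for many conditions, although the matching complex I assay is noisy in crude lysates. Freeze a pellet of your leftover cells so you keep that option.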